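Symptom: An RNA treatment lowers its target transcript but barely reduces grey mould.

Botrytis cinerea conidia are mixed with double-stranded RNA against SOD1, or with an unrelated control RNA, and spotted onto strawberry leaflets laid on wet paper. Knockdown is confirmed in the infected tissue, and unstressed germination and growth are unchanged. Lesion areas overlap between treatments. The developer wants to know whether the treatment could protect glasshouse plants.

Possible cause: The leaflets may place little demand on fungal antioxidant defences. Detached tomato can obscure even the loss of SOD1. This is unproven for strawberry or RNA treatments, so check by comparing leaflets on and off the plant.

Remedy: Apply both RNAs in one experiment spanning the leaflets and attached bean, Nicotiana benthamiana and Arabidopsis leaves. Use ungerminated spores at 100,000/mL, because pregermination makes them more tolerant of the host's burst. Allow three runs, five plants per host and a minimum of three inoculations per plant and treatment.

After 48–60 hours, note lesion frequency and measure spread beyond the droplet. Normalise to control RNA within host and run. Analyse treatment, host and treatment × host, accounting for plant and run, and give separate effects if the interaction is supported.

Confirmation: Repeat on normal Arabidopsis and an RBOHD activation-impaired line. Compute R = (treated/control on impaired plants) / (treated/control on normal plants) and its confidence interval. R above one indicates that protection depends partly on host reactive oxygen. Restrict any negative verdict to the assays performed.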